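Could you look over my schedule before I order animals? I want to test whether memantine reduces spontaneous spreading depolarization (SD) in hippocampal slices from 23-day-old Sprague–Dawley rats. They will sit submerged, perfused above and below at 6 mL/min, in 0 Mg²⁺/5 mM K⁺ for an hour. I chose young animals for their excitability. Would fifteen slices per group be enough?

Change the preparation first, because your controls will probably have almost no SD for memantine to reduce. Submerged rat slices rarely produce it in this solution, even when young and perfused on both sides.

Order mice and keep your two-sided flow. Expect SD in roughly 80% of their slices, against 20% with flow above only. If you must study spontaneous SD in rats, use a true interface chamber. Otherwise, test memantine on seizure-like events, which about 75% of your slices should show. These rates are approximate, so pilot untreated slices before fixing group sizes.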